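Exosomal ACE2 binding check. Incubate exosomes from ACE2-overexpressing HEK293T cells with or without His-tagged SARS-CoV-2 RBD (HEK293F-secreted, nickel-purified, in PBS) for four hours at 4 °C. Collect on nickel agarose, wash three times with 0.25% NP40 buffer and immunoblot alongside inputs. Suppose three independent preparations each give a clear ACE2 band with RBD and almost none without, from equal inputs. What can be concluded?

ACE2 in these exosome preparations binds the SARS-CoV-2 RBD. Its recovery depends on the added RBD, is reproducible across three preparations, and survives washing in mild detergent.

The no-RBD sample is the key comparison. It contains the same amount of exosomal material and meets the same resin and washes, yet retains almost no ACE2. Direct sticking of ACE2 to nickel agarose, or vesicles and aggregates simply settling with the beads, therefore cannot account for the band. Equal inputs rule out a difference in starting material, and the His-tagged RBD supplies the link between ACE2 and the resin.

An isolated, tagged domain could in principle be misfolded, but inactive RBD would be expected to give weak or absent capture, which is the opposite of the result. To produce a false positive, it would have to be sticky enough to hold ACE2 nonspecifically through three NP40 washes in every preparation. Little favours that here. The RBD folds independently, and secretion from human cells provides disulfide formation, glycosylation and quality control in the endoplasmic reticulum. It is also supplied in PBS, and ACE2 is its established receptor, with affinity in roughly the nanomolar to tens of nanomolar range. Some inactive molecules in the stock would only lower the yield. Folding is therefore no reason to doubt the result or to repeat the experiment.

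The incubation takes place before detergent is introduced, so the result fits an ACE2 ectodomain that is exposed and available for binding. The washes will largely dissolve the vesicle membranes, leaving ACE2 held on the beads through RBD. Band intensity is a qualitative readout of that interaction and does not give an affinity or the fraction of vesicles carrying receptor.

Record the binding check as positive in all three preparations: the exosomes carry ACE2 that is competent to bind RBD.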